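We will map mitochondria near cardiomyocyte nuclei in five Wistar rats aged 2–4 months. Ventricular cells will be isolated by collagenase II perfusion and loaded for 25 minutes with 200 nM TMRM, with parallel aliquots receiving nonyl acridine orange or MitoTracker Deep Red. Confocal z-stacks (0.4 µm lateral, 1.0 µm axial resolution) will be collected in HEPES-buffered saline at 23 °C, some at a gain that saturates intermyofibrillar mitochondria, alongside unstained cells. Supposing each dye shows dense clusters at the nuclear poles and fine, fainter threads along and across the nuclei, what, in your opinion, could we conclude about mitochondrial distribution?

Let's imagine our map proves wrong even though all three dyes agreed and the unstained cells were dark. Where could that happen? Unstained cells only test autofluorescence, and all three dyes are lipophilic cations, so they might share an off-target home in the sarcoplasmic reticulum and nuclear envelope, which high gain would reveal.

How likely is that? TMRM concentrates several hundredfold or more in polarised mitochondria, while the reticulum has almost no potential to draw it in. Membrane binding would have to rival that accumulation, and should give us a continuous nuclear rim and a widespread network. Discrete threads seen with 200 nM TMRM, and with two dyes retained differently, fit mitochondria better. Their faintness is expected, since a single thin mitochondrion fills only part of the focal volume. Losing their TMRM signal with FCCP would be a quick confirmation.

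The other blind spot is optical. A nucleus is only a few micrometres thick, and we resolve one micrometre axially. A mitochondrion lying on its surface, or in a fold of its envelope, can easily appear inside it, especially at saturating gain. That limits our claims about depth, but it wouldn't invent polar clusters or distinct threads in unsaturated stacks.

So we can conclude that these myocytes have densely packed mitochondria at the nuclear poles, with sparser, most likely mitochondrial strands running along and over the nuclei, perhaps in grooves. We should quantify only unsaturated images, and we can't infer entry into the nucleoplasm, continuity between mitochondria, or lower potential from fainter staining.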